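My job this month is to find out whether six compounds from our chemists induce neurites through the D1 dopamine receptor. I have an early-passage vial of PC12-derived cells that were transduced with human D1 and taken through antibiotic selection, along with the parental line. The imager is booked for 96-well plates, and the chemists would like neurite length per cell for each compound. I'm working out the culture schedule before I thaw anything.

Most people would expand the cells in normal medium and compare each compound with DMSO. I expect that would give me DMSO wells full of neurites. These cells release dopamine and now carry a receptor for it, so they apparently stimulate themselves, even as a selected line. Subtracting a high background won't recover a response that had little room to develop.

So the schedule needs two phases, with an antagonist for growth and reserpine for testing.

Starting the antagonist at transduction would have been best, but I can start at the thaw. Every flask gets collagen I coating and RPMI with glutamine, 5% fetal bovine serum, 10% horse serum and 10 µM haloperidol. At that concentration, this D2-preferring drug covers D1 as well.

On day 0, I plate in the same medium. On day 1, I wash thoroughly so that lingering haloperidol won't weaken the compounds. The receptors are now exposed again, so I immediately feed with 10 µM reserpine to shut down vesicular dopamine storage. It remains in the DMSO and compound wells for the whole assay. Then I dose, reserving some wells for 10 µM SKF81297, which should bring neurites back within 48 hours and show that reserpine hasn't merely poisoned the cells.

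On day 3 or 4, I image. The number I report is length per cell in reserpine plus compound, less that in reserpine plus DMSO.

A practice plate will settle how often to wash and whether to pretreat with reserpine, judged by cell health, baseline and response. On it, untreated parental cells should be nearly bare and untreated D1 cells clearly more branched. Reserpine alone and SCH-23390 alone, each at 10 µM, should quiet the D1 cells. If just the antagonist does, I'll suspect incomplete depletion or ligand-independent activity. Blocking MEK with 10 µM U0126 should inhibit the restored growth, while blocking PKA with 30 µM H89 should not.

I'll tell the chemists that the dopamine explanation is inferred from pharmacology in one line, and that these starting doses aren't validated for ordering compounds by potency.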